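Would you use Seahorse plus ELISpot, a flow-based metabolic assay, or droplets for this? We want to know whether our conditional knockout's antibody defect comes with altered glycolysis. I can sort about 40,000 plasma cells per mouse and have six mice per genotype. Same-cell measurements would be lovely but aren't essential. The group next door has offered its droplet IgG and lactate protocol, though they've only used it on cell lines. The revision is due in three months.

I'd use flow, with ELISpot and a bulk lactate measurement from the same sort. Seahorse usually wants 100,000 or more lymphocytes per well, so you'd have to pool away your biological replicates. Adapting droplets to fragile primary cells could consume your three months.

For flow, run SCENITH on unsorted or enriched cells and gate on plasma cells, saving your sort. Split samples into vehicle, 100 mM 2-deoxyglucose, 1 µM oligomycin and both inhibitors, then read puromycin incorporation. This reports how translation depends on each pathway, so show absolute signals too, as your knockout may lower baseline translation. I'd skip 2-NBDG, which tracks glucose transport poorly.

Lactate gives you the more direct glycolysis readout. Culture triplicates of 10,000 sorted cells in 30 to 50 µL for four to six hours, then use a sensitive luminescent lactate assay and an IgG ELISA on the same supernatant. Use dialysed serum, since ordinary serum lactate would swamp the signal, and include medium blanks and a final viability count. A few hundred cells per ELISpot well will tell you whether fewer cells secrete.

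Pilot on spare wild types in the next fortnight, then process both genotypes together each day, treating the mouse as your replicate. Droplets become worthwhile if the defect appears confined to a subset, or the reviewer insists on same-cell data.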